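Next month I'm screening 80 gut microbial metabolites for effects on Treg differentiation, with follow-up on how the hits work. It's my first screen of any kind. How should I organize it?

Run a pilot, then the screen, then confirmation. Assuming mouse cells, plate 50,000 naive CD4 T cells per well in 96-well plates with anti-CD3/CD28, 100 U/mL IL-2 and enough TGF-beta for roughly 20% Foxp3 induction (titrate 0.1 to 2 ng/mL). Measure Foxp3, viability and cell counts by flow on day four.

Screen at 1, 10 and 100 µM in two independent preparations, going up to 1 mM for short-chain fatty acids. Include matched vehicle and 10 nM retinoic acid controls on every plate, neutralize acidic stocks and avoid edge wells.

Confirm hits with fresh powder, dose curves and proliferation dye, since selective killing can inflate Treg percentages. Then test suppressive function and use RNA-seq on your best few to guide mechanistic work. Cells may convert a hit into the active molecule, so check for products by mass spectrometry before crediting its known receptor. If a product is responsible, blocking conversion should disable the hit but not that product. Add dendritic cell cocultures if indirect effects matter.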